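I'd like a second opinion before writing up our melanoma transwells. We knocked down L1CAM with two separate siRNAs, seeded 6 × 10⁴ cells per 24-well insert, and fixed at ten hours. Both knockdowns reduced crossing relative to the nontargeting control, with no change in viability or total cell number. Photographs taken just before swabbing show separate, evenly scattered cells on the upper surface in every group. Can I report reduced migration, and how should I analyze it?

Yes, you can report it that way. The concern with changing an adhesion molecule is that one group may aggregate on a crowded membrane, especially during a long incubation. Those cells retain each other above the filter and seem less motile than they are. Your photographs show that the cells were still separate in every group at the end of the assay, so that explanation does not fit. You can keep your present seeding and timing.

Proceed with the ordinary analysis. Have the undersides counted without the group labels visible, using the same sampling rule throughout. Average replicate inserts within each transfection, and treat independent transfections as your biological replicates. Compare each siRNA with the nontargeting control from the same run, allowing for the two comparisons in your statistics. Show the individual replicate values along with the effect size and its uncertainty.

Include the knockdown confirmation and the viability and cell number data, and give the density and duration in the methods. Your conclusion is that L1CAM knockdown reduces transwell migration in this melanoma line.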